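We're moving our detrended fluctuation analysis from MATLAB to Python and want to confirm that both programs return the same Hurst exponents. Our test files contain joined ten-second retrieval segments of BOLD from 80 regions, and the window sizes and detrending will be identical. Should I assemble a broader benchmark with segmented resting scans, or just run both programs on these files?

Joined task segments do call for care when you interpret them. Their exponents generally exceed the intact run's and approach those of segmented rest, perhaps partly because the usable scales shrink. Claims about cognition therefore need regional comparisons with similarly processed data.

That shift misleads when it differs between the things being compared. Your programs will read exactly the same numbers, so any effect of splicing is present equally for both and cannot make correct implementations disagree.

Just use the existing files. Compare the fluctuation values and fitted slopes for all 80 regions, and expect agreement to within numerical rounding.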